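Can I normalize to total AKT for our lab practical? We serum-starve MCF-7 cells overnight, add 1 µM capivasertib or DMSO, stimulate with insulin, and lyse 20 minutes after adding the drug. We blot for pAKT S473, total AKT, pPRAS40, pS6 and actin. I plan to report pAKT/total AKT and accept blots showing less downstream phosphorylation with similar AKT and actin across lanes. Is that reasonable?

Yes, your plan suits this experiment.

Total AKT becomes a doubtful reference when cells spend many hours in an ATP-competitive inhibitor, for example a day in 25–50 µM capivasertib. The protein itself can then decline, which inflates the ratio and makes a demand for equal AKT reject successful treatments. Your cells see the drug for only 20 minutes, too little time to expect an appreciable change in AKT abundance.

Go ahead with the ordinary calculation. Subtract background, divide pAKT by total AKT in each lane, and divide each treated ratio by that of the insulin-stimulated DMSO control. Use unsaturated exposures and confirm even loading with actin. If one lane has much less AKT, look for a loading or transfer fault and rerun it.

Judge inhibition by the fall in pPRAS40 and pS6, as you intended. Tell the students that capivasertib usually raises pAKT even though the drug-bound kinase is inactive, and run the practical once beforehand so that you know which direction they should see.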